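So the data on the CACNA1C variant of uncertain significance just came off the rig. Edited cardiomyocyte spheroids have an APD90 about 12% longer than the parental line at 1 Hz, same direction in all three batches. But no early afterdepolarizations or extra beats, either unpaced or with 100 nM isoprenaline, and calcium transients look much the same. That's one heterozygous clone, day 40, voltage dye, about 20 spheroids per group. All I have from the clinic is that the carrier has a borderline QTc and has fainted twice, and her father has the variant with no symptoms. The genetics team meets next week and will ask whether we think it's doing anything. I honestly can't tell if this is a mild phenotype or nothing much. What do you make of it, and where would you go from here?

My best bet is a mild repolarization phenotype, which would fit CACNA1C gain of function and her borderline QTc. However, clonal variation alone can produce 12%, and three batches of one clone can't exclude that. Neither the absent afterdepolarizations nor her symptomless father makes it benign.

1. Tell the team it is suggestive but insufficient for reclassification. Ask for her father's ECG and the circumstances of her faints.
2. Before the meeting, try pacing at 0.5 Hz if capture allows, and adding 10 to 30 nM E-4031 to both lines. A widening gap would support reduced repolarization reserve.
3. Next, test two more independent clones and an unedited sister clone, or revert the variant. This is the deciding experiment.
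4. If prolongation holds, patch clamp the L-type current, particularly its inactivation and window current.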